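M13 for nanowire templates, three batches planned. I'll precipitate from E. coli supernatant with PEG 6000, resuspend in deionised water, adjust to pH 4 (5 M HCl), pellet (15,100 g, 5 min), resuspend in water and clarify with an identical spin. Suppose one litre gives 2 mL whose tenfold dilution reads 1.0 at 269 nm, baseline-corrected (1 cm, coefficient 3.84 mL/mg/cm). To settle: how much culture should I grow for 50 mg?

The tenfold dilution reads 1.0, so the stock has an absorbance of 10. Dividing by 3.84 gives 2.6 mg/mL, and 2 mL therefore holds 5.2 mg of phage from one litre of culture.

Could the acid step damage capsids and send much of the phage into the discarded pellet? M13 has an isoelectric point near pH 4, so it aggregates there because it has little net charge. It tolerates this well, and is routinely eluted at about pH 2.2 in phage display. Once the acidic supernatant is removed and the pH rises in fresh water, the particles regain their charge and disperse. Five minutes at 15,100 g collects the aggregates in the first spin but is far too little to pellet free filaments in the second. Also, the absorbance is read on the final, clarified material, so any loss in these steps is already counted in the 5.2 mg. No further correction is needed.

The volume required is 50 mg divided by 5.2 mg/L, or 9.6 L, keeping the growth conditions the same and scaling the resuspension volumes in proportion. That is 3.2 L per batch, and rounding up leaves a little room for variation between batches.

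Grow about 10 L in total, as three batches of roughly 3.4 L, for an expected 53 mg in about 20 mL.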